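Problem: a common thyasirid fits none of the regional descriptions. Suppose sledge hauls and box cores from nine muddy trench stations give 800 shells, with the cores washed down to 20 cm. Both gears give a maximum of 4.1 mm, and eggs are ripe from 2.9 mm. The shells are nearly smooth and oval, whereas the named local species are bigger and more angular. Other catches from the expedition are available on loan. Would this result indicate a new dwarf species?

Interpretation: The result shows that the animal can mature at 2.9 mm. It leaves full-grown size open, because bivalves can grow after maturity and both gears can miss large trench thyasirids. Agreement among nine stations does nothing to remove a bias common to them all.

Shape is equally unsettled. A small shell can be rounder than a large one of the same species, with a fainter lunule, posterior sulcus and commarginal undulations. Taking it as full-grown invites a mistaken genus or a second name for a known species.

Possible causes: If large animals are being missed, they may live below the sampled layer, or they may be rare or patchy.

Action:

1. Above all, borrow any catches from trawls that cut deeply and brought up plenty of sediment. Such gear can recover large "Axinulus" roseus. Support for its advantage is limited, but checking costs only extra sorting.
2. Lay out the biggest shells by gear. Include those filed under the angular local species, where larger individuals of yours could be sitting.
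3. Try to confirm any suspected match using prodissoconch characters or DNA. The two forms could still be different species.
4. Measure a size series to 0.1 mm, and write separate descriptions of small and large shells.
5. Record gear and sieved depth, and list ripe size apart from the greatest size seen.
6. If no suitable trawl catch exists and your conclusion hinges on full-grown size, try sieving the mud below 20 cm separately in the next few cores. Make deeper sieving routine if it yields large animals. An empty fraction does not exclude rare or patchy ones.

Decision: Revise the diagnosis if larger members of the species emerge. Accept it as minute if deep-digging, large-volume samples from several sites yield many shells with the same low ceiling. Lacking those samples, proceed without delay or extra ship time, giving 4.1 mm as the maximum in the material examined and stating that full-grown size and form are unconfirmed.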